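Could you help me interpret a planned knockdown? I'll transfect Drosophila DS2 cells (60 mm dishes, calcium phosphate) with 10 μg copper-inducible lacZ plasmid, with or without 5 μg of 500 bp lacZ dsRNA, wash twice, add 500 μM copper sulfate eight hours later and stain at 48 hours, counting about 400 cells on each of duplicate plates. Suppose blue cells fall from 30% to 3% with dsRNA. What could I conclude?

A blue cell must take up plasmid, transcribe it after copper induction, translate the message and survive to be stained. A loss at any step lowers the count.

At uptake, dsRNA raises the nucleic acid in the precipitate from 10 to 15 μg, which could alter delivery. A modest change is plausible, but explaining this result would require losing nine tenths of productive transfection, which is unlikely from that increase.

After uptake, long dsRNA could conceivably halt translation or kill the recipients. That is a serious concern in mammalian cells, but Drosophila lacks the interferon and PKR response responsible. Its cells generally tolerate long dsRNA and dice it into siRNAs that direct cleavage of matching messages.

At staining, cells with a little residual enzyme score as negative, so the count does not measure enzyme loss proportionally. The fall from roughly 120 to 12 blue cells per plate is nevertheless substantial.

The result would show a 90% reduction in detectably expressing cells, most reasonably explained by RNA interference against lacZ. A parallel transfection with 5 μg of unrelated dsRNA of similar length would formally establish sequence specificity, and should stay near 30% blue.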